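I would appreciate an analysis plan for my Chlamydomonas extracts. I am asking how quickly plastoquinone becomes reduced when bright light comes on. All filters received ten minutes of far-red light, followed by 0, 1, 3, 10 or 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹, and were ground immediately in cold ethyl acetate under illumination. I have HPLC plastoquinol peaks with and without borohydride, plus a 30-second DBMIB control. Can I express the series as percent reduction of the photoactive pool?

These signals arise as photosystem II reduces the plastoquinone within its immediate reach, while extraction collects both that pool and the stored material. Scaling between references removes the stored contribution as long as it stays constant.

That condition can fail when Chlamydomonas spends minutes in visible light, probably because plastoquinol exchanges with the stores. Your white-light exposures, however, all end by 30 seconds and use the reference intensity. No sample has had more opportunity for exchange than the reference itself, so the usual scaling is appropriate.

For each extract, divide the untreated plastoquinol peak by the borohydride-treated peak to get F. Take the zero-second samples as F_ox and the 30-second samples as F_red, checking that the latter agree with your DBMIB control. Then plot 100 × (F − F_ox)/(F_red − F_ox) against time as reduction of the rapidly accessible photoactive pool.

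Include the F values and light conditions, and carry the uncertainty of both references into the error bars. Your time resolution will depend on how quickly grinding stopped the reactions.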